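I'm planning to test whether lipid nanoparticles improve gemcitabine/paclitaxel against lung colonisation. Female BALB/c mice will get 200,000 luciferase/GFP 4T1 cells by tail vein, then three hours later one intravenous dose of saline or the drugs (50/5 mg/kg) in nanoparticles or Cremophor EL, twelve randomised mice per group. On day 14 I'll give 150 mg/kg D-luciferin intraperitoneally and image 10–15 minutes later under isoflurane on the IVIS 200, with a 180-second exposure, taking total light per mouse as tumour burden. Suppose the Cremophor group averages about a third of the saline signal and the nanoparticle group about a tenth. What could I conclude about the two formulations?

If this experiment gave a wrong answer despite healthy-looking controls, the first place to look would be the camera. Two weeks after 200,000 intravenous 4T1 cells, lungs can be very bright, and a 180-second exposure could saturate pixels while still producing convincing images. That is plausible here, depending on reporter brightness, binning and aperture. However, clipping removes most signal from the brightest mice. It would understate the benefit of both treatments and could narrow the gap between them, but would not create the stated order. The software flags saturation, and a shorter exposure resolves it.

A second possibility is that light per cell differs between groups. Heavily colonised lungs may absorb more light or receive luciferin less well, and immunocompetent BALB/c mice can select against reporter-expressing cells. To explain the result, one formulation would have to leave a similar burden that emits about threefold less light. That is unlikely two weeks after a single dose, when the drugs and carriers have largely cleared, and attenuation in large tumours would again tend to shrink the differences.

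The remaining concern is timing. At three hours, the cells are mostly lodged in lung vessels or beginning to leave them, where they are readily exposed to circulating drug. An advantage then might not carry over to established metastases. This limits the scope of the finding, but suits a question about colonisation.

The supported conclusion is that both formulations reduce lung colonisation and that the nanoparticles work better at the same dose. They leave roughly 10% of the control signal against 33%, about a threefold advantage, provided the direct comparison between treated groups holds and the quoted ratios come from unsaturated images with the signal in the thorax. The result would not establish whether longer circulation, lung delivery or another property of the formulation explains that advantage.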